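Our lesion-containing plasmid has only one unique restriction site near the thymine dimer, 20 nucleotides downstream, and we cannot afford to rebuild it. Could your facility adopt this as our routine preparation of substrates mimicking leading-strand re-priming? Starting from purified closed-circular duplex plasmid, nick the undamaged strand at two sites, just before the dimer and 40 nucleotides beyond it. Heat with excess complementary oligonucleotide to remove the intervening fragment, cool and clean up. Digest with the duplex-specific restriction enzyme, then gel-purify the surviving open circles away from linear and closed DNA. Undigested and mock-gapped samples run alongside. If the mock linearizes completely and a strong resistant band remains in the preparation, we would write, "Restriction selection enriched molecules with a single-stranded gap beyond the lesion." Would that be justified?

What the digest really tells us is whether that one site can be cut, so let's see where it sits. The fragment you remove runs from just before the dimer to 40 nucleotides beyond it. That puts the site near the middle of the gap, with roughly 20 unpaired bases on each side. A properly gapped circle should resist, while one that kept or regained its fragment should be cut. Having only that site costs you nothing.

Could the added oligonucleotide fill the gap and hide good molecules? It is complementary to the fragment, so it has the same sense as the exposed strand and won't pair there. The duplex it forms with the fragment does carry the site, but there is at most one per plasmid even before clean-up, which is little competition for the enzyme.

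Now, what else might survive as an open circle? A plasmid nicked only once, or twice without losing the fragment, would run in about the same place, but its site is still duplex and well away from either nick, so it should linearize. The dimer is too distant to be a likely obstacle, and complete cutting of the mock would dispose of that possibility, along with inactive enzyme or a methylated site. Closed circles that resist because heating denatured them migrate differently, as do fully single-stranded circles, so taking the open-circle band leaves them behind. The undigested sample shows you where that band belongs.

That leaves loss of the fragment as the reasonable explanation for a strong resistant band. Resistance alone doesn't map the ends of the gap or prove that every molecule has one, but the nick positions set the expected ends, and your sentence claims only enrichment.

So yes, if the mock linearizes completely and the resistant open circles remain, the sentence is justified. I would adopt the preparation as written, with no need to rebuild the plasmid.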